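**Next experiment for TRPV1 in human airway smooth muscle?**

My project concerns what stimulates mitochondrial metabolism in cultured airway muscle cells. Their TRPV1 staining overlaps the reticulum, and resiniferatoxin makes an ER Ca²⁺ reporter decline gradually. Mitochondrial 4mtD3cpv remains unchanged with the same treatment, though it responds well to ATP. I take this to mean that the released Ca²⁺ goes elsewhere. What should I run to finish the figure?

Your mitochondria may be taking up Ca²⁺ unseen. That gradual ER decline suggests a leak working against SERCA, which may push the matrix only slightly past its usual 0.1 µM. A probe can catch the surge from ATP and still miss this.

The most useful change is replacing 4mtD3cpv (Kd roughly 0.6 µM) with mito-R-GECO1 (reported Kd roughly 0.14 µM). To assess other candidates, evaluate Cⁿ/(Kdⁿ + Cⁿ) at rest and slightly above, with C as free Ca²⁺ and n as the Hill coefficient. You want a big difference in this bound fraction, plus a broad dynamic range.

Introduce the plasmid 48 hours ahead. Put the cells in room-temperature, Ca²⁺-free buffer with 1 mM EGTA, and acquire through RFP filters at 5-second intervals. Establish a baseline, add resiniferatoxin, and continue for several minutes. Let your ER reporter guide the dose, which may need to reach 10 µM. Avoid soaking cells beforehand, because 30 minutes of exposure can reduce both ER–mitochondria contacts and matrix Ca²⁺. Close each run with 1 µM ionomycin to show that the probe responds and stores remain.

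For every cell, calculate (F − F₀)/F₀ from background-corrected values, with F₀ as the baseline. Your figure should include time-matched vehicle and the proportion of responders.

Give separate coverslips 100 µM ATP as a positive control. Test specificity by pretreating with 10 µM 5′-iodoresiniferatoxin, expecting most TRPV1-dependent release to disappear. Include antagonist alone, which can itself depress the matrix signal, and add a knockdown because these doses invite off-target effects. Do not be discouraged if Fura-2 stays flat.

The case for this sensor comes from just one cardiac line and one agonist, with pH effects unexcluded. Measure matrix pH alongside, since R-GECO1 brightens with alkalinization. Quoted Kd values differ, so affinity may be only part of its advantage. For large releases or overload, return to a lower-affinity probe to avoid saturation.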